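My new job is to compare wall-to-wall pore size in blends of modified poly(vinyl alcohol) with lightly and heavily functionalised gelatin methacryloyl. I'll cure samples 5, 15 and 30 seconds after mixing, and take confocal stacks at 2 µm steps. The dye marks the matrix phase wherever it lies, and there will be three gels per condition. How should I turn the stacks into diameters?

Whatever software I choose will know a wall only as something bright. Recognition that crude admits other things with the same appearance. I remember that when viruses burst cultured bacteria, mutants unable to build biofilm can still clump, and a program counting dark objects credits them with biofilm, hiding their defect.

My equivalent would be droplets of matrix left inside coarsened pores. A distance transform stops at the nearest bright voxel, so one central speck can halve the inscribed diameter. If only one gelatin traps droplets, I'd wrongly report that it makes finer pores. Better segmentation won't help, because the droplets really are matrix.

They need to count as pore space. I'll inspect pore interiors in every condition, especially at 30 seconds, then correct for depth, segment, and label connected matrix components in 3D. Filling slice by slice would erase real struts. In a copy of the mask I'll reassign fully enclosed islands, reviewing any at the stack edge by eye, and keep the original for phase fractions. Then I'll compute mean local thickness on both versions. This correction rests on geometry, so I'll validate it against manual wall-to-wall widths in stacks with and without droplets.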